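Two proteins leave a gel filtration column separately, and a hasty reader decides that they don't bind. But partners held by opposite charges can separate during the run, as salt screens their attraction and the column dilutes them. Any procedure that separates molecules can also undo their weaker partnerships.

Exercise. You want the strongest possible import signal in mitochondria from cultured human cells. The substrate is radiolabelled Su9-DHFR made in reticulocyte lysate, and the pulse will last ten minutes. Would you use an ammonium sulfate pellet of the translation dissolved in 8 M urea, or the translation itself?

Solution. The first option also involves a separation, which may part the protein from loosely bound companions. Precipitation and urea stand in for the column, and the lysate's targeting factors for the lost partner. Signal could fall, making good mitochondria look sluggish.

With yeast mitochondria, this treatment reduces import driven by strong presequences such as Su9, probably through loss of those factors. With human mitochondria that is a suspicion, so start with the untreated translation. Add it undiluted and last to warm, energised mitochondria, and mix at once. In a pilot, compare both preparations from one translation, digest with proteinase K (100 µg/ml, 30 minutes on ice), and include controls without membrane potential. Adopt urea only if it yields more protected mature protein.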